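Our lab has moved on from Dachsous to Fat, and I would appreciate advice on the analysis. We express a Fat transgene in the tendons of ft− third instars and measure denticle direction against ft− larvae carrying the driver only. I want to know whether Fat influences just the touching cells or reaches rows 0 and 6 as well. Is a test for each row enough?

Both your genotypes still make Dachsous, so neither shows what the transgene does when Fat has nothing to bind. Rows 0 and 6 might move regardless, inflating the apparent reach.

Express that same transgene in ds− larvae, and give them their own ds− driver-only comparison. Row by row, take the transgene's effect in ft− and deduct its effect in ds−, assuming comparable nonspecific changes. Credit Fat with reaching an outer row only when the remainder is distinguishable from zero across larvae and the intervening row responds in the same direction.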